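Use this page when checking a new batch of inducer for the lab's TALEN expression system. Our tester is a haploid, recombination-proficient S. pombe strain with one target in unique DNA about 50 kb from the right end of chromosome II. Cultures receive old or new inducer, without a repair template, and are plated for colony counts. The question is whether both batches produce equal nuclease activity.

1. Check for essential genes beyond the target. Without any, nearly all cut cells may survive by degrading inward to a repeat and recombining, so equal counts prove nothing.
2. In that case, insert a distal marker, because healing removes it.
3. Induce briefly without marker selection, recover without inducer, and replica-plate, so healed cells are counted.
4. Compare the fractions losing the marker, subtracting uninduced background.
5. Confirm loss by PCR, because silencing mimics it.
6. Check against early cutting on a Southern blot, because this readout still needs validation.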